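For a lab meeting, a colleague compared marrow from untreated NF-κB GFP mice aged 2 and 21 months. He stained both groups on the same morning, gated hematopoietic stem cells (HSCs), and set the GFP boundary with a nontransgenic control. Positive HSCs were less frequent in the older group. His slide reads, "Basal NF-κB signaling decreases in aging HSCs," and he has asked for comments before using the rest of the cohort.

The staining is sound, but the same result could accompany increased signaling. Low chronic activity may produce too little GFP to detect, while strongly activated old HSCs may differentiate and stop being counted. With few positives, their fraction approximates the detectable activation rate divided by the sum of GFP loss and excess exit rates. Quicker departure is enough to lower it.

The best use of the remaining mice is to measure endogenous activity in fresh cells. He should pool lineage-negative, Sca-1+, c-Kit+ (LSK) cells for phospho-p65 (Ser536), and measure Il6 mRNA and surface IL-6R and TLR4 in HSCs. His headline stands only if these also decrease.

Three further checks will make the GFP result interpretable.

First, he should reopen his files and score CD150+ CD34− LSK stem cells and CD34+ LSK multipotent progenitors separately for every mouse. If HSCs fall short of progenitors only in old animals, selective exit is plausible.

Second, he should split LSK cells from each age into paired cultures, leaving one untreated and giving the other 200 ng/ml LPS plus 1 µg/ml Pam3CSK4 as starting doses for eight hours. Similar strong induction at both ages argues that the old reporter works. A poor response points to silencing or impaired signaling.

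Third, he should sort GFP+ and GFP− HSCs at both ages, seed 500 of each in methylcellulose, and replate 5,000 cells on day twelve. The replating deficit is 1 − (secondary colonies from GFP+ cells / secondary colonies from GFP− cells). Young cells may show a deficit too, so the age comparison matters.

If endogenous readouts rise, induction holds and the deficit grows, the slide should say that basal signaling increases, with results consistent with loss of activated HSCs. That explanation remains tentative without fate tracing. It rests on one reporter line, and a more sensitive reporter may show no reversal.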